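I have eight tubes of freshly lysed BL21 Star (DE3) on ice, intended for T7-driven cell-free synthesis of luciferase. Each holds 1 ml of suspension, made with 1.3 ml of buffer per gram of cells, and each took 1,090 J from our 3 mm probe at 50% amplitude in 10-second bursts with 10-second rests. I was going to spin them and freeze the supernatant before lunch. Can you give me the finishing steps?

Give the clarified extract an hour at 37°C before freezing it. Your 1,090 J/ml is double the optimum of about 540 J/ml, at which this strain can be frozen directly. The extra energy costs activity, and this incubation, called run-off, helps restore it.

Add DTT to 3 mM, spin at 12,000 × g for 10 minutes at 4°C, incubate the supernatant, spin again, and flash-freeze the new supernatant. How much activity returns is uncertain, so keep an unincubated aliquot and compare luciferase yields. Next time, pair 540 J/ml with direct freezing.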